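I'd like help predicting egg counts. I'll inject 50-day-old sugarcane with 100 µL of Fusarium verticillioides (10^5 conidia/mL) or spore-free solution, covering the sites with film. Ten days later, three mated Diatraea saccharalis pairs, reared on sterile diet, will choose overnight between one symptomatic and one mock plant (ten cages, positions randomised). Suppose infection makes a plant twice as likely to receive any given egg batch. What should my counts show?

A mated female entering the cage at dusk encounters two plants, follows their odours, lands and inspects the leaf surface before laying a batch. Both plants were punctured, injected and covered ten days earlier. Wounding could alter their attractiveness, but the burst of wound volatiles fades over hours to a few days, while the fungus keeps growing. To distort the comparison, a small, covered puncture would need a strong lasting effect that differed between treatments. That is unlikely, and any shared effect is already matched by the mock.

During the night, her choices may not be fully independent, since she can lay several batches near one landing site, each containing tens of eggs. With only three females per cage, this could make individual cages very lopsided, but it favours neither treatment systematically.

The counts should therefore show about two-thirds of batches on infected plants and one-third on mock plants, with a similar split of eggs if batch sizes are alike. For illustration, 60 batches would divide roughly 40 to 20. Some cages may favour the mock plant, so the 2:1 ratio should be expected across the ten cages together.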